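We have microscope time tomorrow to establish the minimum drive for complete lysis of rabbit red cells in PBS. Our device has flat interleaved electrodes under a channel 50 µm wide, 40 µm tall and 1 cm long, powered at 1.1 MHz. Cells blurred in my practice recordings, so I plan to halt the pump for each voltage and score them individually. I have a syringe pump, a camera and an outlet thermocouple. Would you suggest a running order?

Leave the pump running, since streaks are enough for scoring. Halting it lets negative dielectrophoresis hold cells at the low-field electrode centres, where they withstand voltages that lyse cells travelling across the edges.

1. Set 10 µL/hr, about 1.4 mm/s, and verify that unpowered cells exit.
2. Apply maximum drive for several seven-second transits, aborting near 50 °C.
3. Require streaks at the inlet, none at the outlet and no buildup between.
4. Switch off, cool, and retry 1 V lower until cells get through.
5. Repeat at other speeds, reporting each one's lowest clearing voltage.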